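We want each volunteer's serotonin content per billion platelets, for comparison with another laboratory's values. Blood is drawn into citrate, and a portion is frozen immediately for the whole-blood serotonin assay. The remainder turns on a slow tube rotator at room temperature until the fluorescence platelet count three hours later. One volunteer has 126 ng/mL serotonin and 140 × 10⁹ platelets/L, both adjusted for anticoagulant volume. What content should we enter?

The serotonin comes from all the platelets originally present, so the denominator must be the fresh count, N.

During rotation, a fraction f of the platelets disappears from the count as clumps form. Neither fluorescence detection nor the volume adjustment restores them. The measured count is therefore M = N(1 − f), which gives N = M / (1 − f).

Handling determines f. Citrate standing still for three hours loses around 15%, consistent with the customary 10–20% allowance. Gentle continuous rotation roughly doubles that to 30%. Hence N ≈ 140 / 0.70 = 200 × 10⁹/L, and this apparently low count was probably normal.

For serotonin concentration S, content is S / N = (S / M)(1 − f). Direct division gives 900 ng per billion platelets, whereas allowing for rotation gives about 630.

Enter 630 as provisional, alongside the measured count, because f varies between people and may differ with your equipment. Confirm it with a new draw counted promptly. An EDTA counting tube would barely change on the rotator, provided the volunteer has no EDTA-dependent clumping. Magnesium sulfate is stable upright, but loses about as much as citrate when rotated.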